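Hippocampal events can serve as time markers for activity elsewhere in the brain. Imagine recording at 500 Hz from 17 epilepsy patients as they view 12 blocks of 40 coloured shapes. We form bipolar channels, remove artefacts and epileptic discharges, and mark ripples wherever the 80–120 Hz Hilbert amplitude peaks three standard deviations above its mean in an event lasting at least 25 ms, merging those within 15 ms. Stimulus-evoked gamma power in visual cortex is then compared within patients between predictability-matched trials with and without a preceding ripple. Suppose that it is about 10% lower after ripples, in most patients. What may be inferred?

We may infer that hippocampal ripples are followed by a modestly weaker visual cortical gamma response, for stimuli of comparable predictability. Assuming the paired test across patients supports it, this is a real association between the two regions.

Each patient serves as their own control, so differences in electrode placement and signal size cancel. Matching the trials means that the reduction is not simply due to ripples preceding more or less predictable shapes, and its presence in most patients shows that it does not rest on one or two unusual recordings.

One might wonder whether the result belongs to the detector, since another threshold or duration would select a somewhat different set of events. To manufacture the effect, however, detection errors would have to be tied to the later cortical response. The detector sees only the hippocampal signal before the stimulus, while the outcome is measured afterwards in another region. Bipolar referencing suppresses shared distant signals, and the obvious contaminants, artefacts and epileptic discharges, have been removed. Missed ripples and chance threshold crossings mainly blur the two groups of trials, which would shrink the difference. Other reasonable settings might therefore shift the 10% figure, but are unlikely to explain it away.

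The finding fits the idea that ripples dampen subsequent sensory responses, although as an observation it establishes sequence and not cause. Visual gamma is about a tenth lower when a ripple has just occurred.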